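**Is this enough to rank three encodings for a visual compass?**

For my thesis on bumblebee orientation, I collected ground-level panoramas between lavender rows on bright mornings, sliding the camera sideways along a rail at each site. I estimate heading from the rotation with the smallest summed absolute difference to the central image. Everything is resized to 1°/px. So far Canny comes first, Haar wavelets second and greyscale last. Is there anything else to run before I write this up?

Add a fourth condition, greyscale with every sky pixel set to zero, and make it the one to beat. At your resolution it could draw level with Canny and pass Haar, which would overturn your conclusion.

Both of your leading encodings output zeros for uniform sky. Greyscale alone has to cope with brilliant sky next to dark lavender. Those differences likely outweigh the rest of the scene and line up the closest bushes, which are exactly the things that move most as you slide the camera. At present you cannot tell useful features from the loss of the sky.

Here is how I would rerun it.

1. Plot the greyscale histogram and put a threshold between sky and terrain. Look over the masks, especially where there is light gravel, which must stay in the image.
2. Zero the sky in the central and shifted images, changing nothing else. Check that this really shrinks the sky-to-terrain difference, since zero is an untuned default. Keep your original greyscale results alongside.
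3. Go back to the full-size files and test all four conditions at 0.5, 1, 2 and 4°/px. For Haar, take absolute first-level vertical details, and also try horizontal ones on the smaller images. Its best chance is at 0.5°/px, before resizing wipes out distant texture.
4. Quote the rail distance where 10% of sites are off by more than 22.5°, and make sure other angles tell the same story.
5. Retake views with 5° and 10° of pitch and roll, plus an obstruction. Pitch tends to favour wavelets and obstruction favours edges, while masked pixels cope well with roll.

Write that an encoding improves on intensities only where it beats the fourth condition. These tendencies have little testing outside simulated vegetation, so report whatever order your lavender gives.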